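An RNA biologist naturally assumes that a splice junction seen in many samples is real. However, alignment software can create one by dividing a slightly mismatched read between two similar repeats. Every sample contains those repeats, so the error recurs and resembles confirmation.

A microscopist may equally trust the new spots appearing in each day's image of developing nerve fibres, although existing spots travel and get counted afresh. In both fields, a poor match to the reference is mistaken for something new.

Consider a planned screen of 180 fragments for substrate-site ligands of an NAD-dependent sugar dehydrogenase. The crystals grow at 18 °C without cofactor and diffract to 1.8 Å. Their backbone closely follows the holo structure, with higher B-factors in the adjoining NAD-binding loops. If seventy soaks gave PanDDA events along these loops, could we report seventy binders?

The claim rests on repeated disagreement with a reference, which a persistent source of error supplies very readily. The average map is the reference here. The loops, like the repeats, are present in every sample, and like the spots, they look new whenever they move. Seventy would probably be a gross overcount, and might include no binders at all.

Loops left mobile by an absent cofactor can flood PanDDA even when the crystals diffract well and look almost like the holo form. Because the target is the substrate site, co-crystallize with enough NAD to saturate the enzyme, trying 5 mM first. Test roughly 40 crystals soaked in solvent alone, where repeated loop events would reveal remaining heterogeneity, and screen once that background is clean.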